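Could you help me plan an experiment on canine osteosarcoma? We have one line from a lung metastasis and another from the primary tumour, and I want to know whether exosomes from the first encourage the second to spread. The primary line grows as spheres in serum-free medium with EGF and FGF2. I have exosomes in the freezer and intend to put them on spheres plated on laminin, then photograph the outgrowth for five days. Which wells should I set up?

Your spheres will be sitting in EGF, FGF2 and their own exosomes. They may already be responding as much as they can, so an active preparation could look inert. Lower their own supply and test replacement in your first run.

Titrate GW4869, an inhibitor of exosome biogenesis, around 10–20 µM. Choose a dose that preserves viability for all five days and reduces vesicle release per cell. Partial suppression is normal, but without any, this design cannot help. Its evidence comes from a few glioma cultures, so these checks matter in dog cells.

Set up four DMSO-matched groups: vehicle with plain liposomes (A), vehicle with metastatic exosomes (B), GW4869 with liposomes (C), and GW4869 with metastatic exosomes (D). Give 10 µg/mL of exosomal protein from untreated donors at plating and every 48 hours, maintaining the inhibitor.

Divide each outgrowth area by its starting value. Your main comparison is D − C. Across independent experiments, test (D − C) − (B − A) to see whether suppression exposed a response. Rescue alone shows that the exosomes support migration when the spheres' own supply is low.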